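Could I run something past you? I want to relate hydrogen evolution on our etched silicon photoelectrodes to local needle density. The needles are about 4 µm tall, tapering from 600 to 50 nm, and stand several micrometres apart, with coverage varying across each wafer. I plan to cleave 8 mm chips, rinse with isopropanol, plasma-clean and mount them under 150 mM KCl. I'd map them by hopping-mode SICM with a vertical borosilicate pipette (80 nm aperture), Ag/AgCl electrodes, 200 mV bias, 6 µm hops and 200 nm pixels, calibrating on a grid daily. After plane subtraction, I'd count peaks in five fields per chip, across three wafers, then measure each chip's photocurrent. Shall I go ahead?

Let me picture the pipette approaching one of these needles. A 6 µm hop clears a 4 µm feature, so lateral travel should be safe provided the retraction starts from a correctly detected surface. The electrolyte and electrodes are conventional, and plasma cleaning should help wetting. Spacings of several micrometres also leave room to reach the floor.

The descent worries me more. SICM stops when a surface restricts current at the aperture, which requires a gap comparable to the opening. A 50 nm apex is smaller than the 80 nm aperture and would block little current even when centred. With 200 nm pixels, most approaches will miss it anyway. The flanks are only about four degrees from vertical, so they offer very little surface facing the opening.

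Meanwhile, the pipette widens above its tip. Assuming a half-angle of a few degrees, I roughly estimate an outer radius of 300 to 400 nm at 4 µm above the aperture. When it descends beside a needle, the glass wall can therefore strike the apex before the current signals a stop. Silicon needles could bend or snap, or the pipette could chip. Higher hops would not prevent this, and finer pixels would add more close approaches.

Some needles might still appear as broad peaks, but others could be missed or broken, and the counts could look plausible regardless. A shallow calibration grid would not test this geometry. Worse, photocurrent would then be measured on chips that the mapping might have altered. Counting needles does not require imaging in liquid, and silicon suits electron microscopy without coating.

I would not go ahead with SICM, as I am fairly confident it risks both miscounting and damage. I would count needles by SEM in the same sampling scheme, and do so after measuring photocurrent, so that beam-deposited carbon cannot affect hydrogen evolution.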